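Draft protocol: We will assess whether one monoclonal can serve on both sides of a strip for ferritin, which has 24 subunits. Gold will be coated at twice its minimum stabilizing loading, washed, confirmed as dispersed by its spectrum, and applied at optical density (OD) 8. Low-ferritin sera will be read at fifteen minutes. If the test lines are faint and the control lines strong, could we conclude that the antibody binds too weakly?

Comments: Clumped gold would be most reviewers' first suspect, but the spectral check covers that.

The difficulty is that two users draw on a small common pool, and one is lavishly supplied. The other can then look incompetent when it is merely deprived. Bacteria engineered to make a sugar-bearing antibiotic can likewise seem poor producers, yet improve greatly once rival routes for the sugar precursor are deleted, though the reason for their initial slump is unknown.

Here the pool is ferritin's epitopes, and the conjugate may drain it before the test line is reached. Faint lines could thus lead you to discard an excellent antibody, so the conclusion would not follow. In same-antibody viral strips, increasing either loading or conjugate dose can weaken the line, despite washing and repeated epitopes. Other labs' strips improve with more conjugate, so ferritin needs its own check.

1. Prepare conjugates at 0.5, 1, 1.5 and 2 times the minimum stabilizing loading, and inspect each spectrum.
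2. Apply each at OD 0.5, 1, 2, 4, 6 and 8, keeping the volume constant.
3. Run one low-ferritin serum and a blank in duplicate throughout. Fading as detector rises would suggest masking.
4. Judge the antibody at the strongest stable condition with clean blanks.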